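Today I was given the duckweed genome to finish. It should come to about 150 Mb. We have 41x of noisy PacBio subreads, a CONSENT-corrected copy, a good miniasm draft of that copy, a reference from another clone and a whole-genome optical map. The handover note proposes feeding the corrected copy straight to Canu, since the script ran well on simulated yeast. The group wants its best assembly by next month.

The decision with most at stake is Canu's input, and I will use the raw subreads. Letting CONSENT stand in for Canu's correction can shrink NGA50 by a factor of roughly 13 to 30 on genomes of this order, and I could end up with only about 100 Mb. Neither the good draft nor the yeast run rules that out. Miniasm can tolerate reads that Canu cannot, small genomes can hide the failure, and simulations can make Canu look too good.

Next I need a rival to the draft, because correction can break up miniasm contigs as well. I'll assemble the raw subreads with miniasm and polish the result, which would otherwise keep the read errors.

Little real-data evidence exists, so I'll let the duckweed reads decide among the finished pipelines. I'll score NGA50, misassemblies and base accuracy, and see how close total length and length in contigs over 50 kb come to 150 Mb. Even full Canu may lose. If anyone has already tried the proposed script and got a collapsed assembly, I'll go back to raw reads before touching its settings.

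The map comes last, as a refinement of the corrected-read miniasm draft. Reads carry too few cut sites for reliable placement, so I'll digest the contigs computationally and align those to the map, retaining weak placements too. I'll number the map fragments consecutively, with chromosomes kept apart. Each read gets the fragment numbers covered by its best contig alignment, or none if that contig has no placement. After renumbering within each chromosome to remove unused labels, I'll reassemble in Kermit, which discards overlaps between reads whose labels are neither shared nor adjacent. Label propagation stays off, since it can cost a few percent of the length.

I expect only a moderate improvement. That expectation comes from idealized maps, so I'll keep the guided version only if it beats the unguided one without extra misassemblies.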